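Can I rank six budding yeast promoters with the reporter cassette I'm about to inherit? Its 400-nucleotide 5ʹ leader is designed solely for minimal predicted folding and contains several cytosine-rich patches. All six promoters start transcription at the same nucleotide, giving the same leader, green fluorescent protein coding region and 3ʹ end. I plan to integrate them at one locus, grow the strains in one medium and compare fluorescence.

A long leader chosen only for low folding makes me pause. In budding yeast reporters, extending such a leader from 50 to 500 nucleotides lowers translation by roughly eightfold or roughly twofold according to its design. If I were comparing lengths, I would remove known repressive cytosine-rich motifs, hold the cap end fixed and try a second sequence of equal length.

But all six promoters start at the same nucleotide and make the same message. The leader's length, its motifs and the sequence beside the cap are identical in every strain. Whatever this leader costs in translation, and for whatever reason, each strain pays the same proportion. That factor drops out when I divide one promoter's signal by another's, so the cytosine-rich patches cannot reorder the list.

I'll keep the cassette as it is. I'll grow replicate cultures to the same density, subtract the fluorescence of a strain without the reporter, normalize to cell density and rank the promoters on those values.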